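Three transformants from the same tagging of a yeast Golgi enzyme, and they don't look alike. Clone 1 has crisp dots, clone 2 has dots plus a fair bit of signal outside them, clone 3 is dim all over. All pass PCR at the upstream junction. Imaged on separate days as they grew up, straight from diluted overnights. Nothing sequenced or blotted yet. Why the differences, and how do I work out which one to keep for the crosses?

Most likely the differences come from growth state and imaging day, since cells fresh from an overnight vary in Golgi signal and vacuolar background. Restreak all three, grow them for at least two doublings to an OD600 of about 0.5, and image them together with the untagged parent, using identical acquisition and display settings.

If differences persist, clone 2 could have an extra cassette copy or a cleaved or mislocalized fusion, and clone 3 a frameshift or tag mutation. Upstream PCR misses these, so check the downstream junction and loss of the untagged allele, sequence the fusion, and blot for the tag.

Keep a clone with correct sequence, full-length protein and normal growth, preferably one matching a second clone. Clone 1 is the provisional favourite, but freeze all three.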